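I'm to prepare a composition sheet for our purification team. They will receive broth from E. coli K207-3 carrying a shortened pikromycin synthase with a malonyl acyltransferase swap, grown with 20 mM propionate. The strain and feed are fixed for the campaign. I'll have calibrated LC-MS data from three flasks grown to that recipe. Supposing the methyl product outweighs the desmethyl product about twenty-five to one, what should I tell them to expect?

If I were deciding whether this domain is usable, I would retest with MatC, MatB and malonate, since limited malonyl-CoA in propionate-fed K207-3 can make a useful swap look bad. But my job is to say what this strain makes on this feed, and these flasks measure exactly that. Whatever sets the ratio, it describes the broth the team will receive. I'll list both mean titres, their spread and the molar ratio alongside the host and feed, and tell them to plan for mostly methyl product.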